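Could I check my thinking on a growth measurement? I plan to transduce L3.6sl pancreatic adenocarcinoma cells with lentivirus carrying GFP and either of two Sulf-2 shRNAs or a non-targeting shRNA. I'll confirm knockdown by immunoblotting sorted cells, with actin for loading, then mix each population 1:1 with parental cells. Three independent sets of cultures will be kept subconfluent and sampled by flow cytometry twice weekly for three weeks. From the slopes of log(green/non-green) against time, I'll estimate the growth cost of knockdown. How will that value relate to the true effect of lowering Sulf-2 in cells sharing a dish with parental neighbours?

My first thought is that transduction, GFP or hairpin expression could slow growth, so green cells would lose ground whatever happened to Sulf-2. Even a cost of a few percent per doubling would show over three weeks. But the non-targeting population carries the same burden and faces the same parental competitor, so subtracting its slope removes that cost. To mislead me, the burden would have to differ between vectors by something approaching the knockdown effect. That seems unlikely with comparable GFP brightness, and agreement between the two hairpins would also argue against off-target toxicity.

Next I wonder about rescue, since Sulf-2 acts outside the cell and parental neighbours might supply some of the missing activity. That could make the cost smaller than in a pure knockdown culture. However, the quantity you want is the effect among parental neighbours, so any rescue belongs in the answer. Rescue could increase as green cells become rarer, but much of the enzyme stays associated with cell surfaces, and a substantial change would show as flattening of the log-ratio plot.

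I would therefore expect your value to be a fair estimate of the true effect in shared culture, at the degree of knockdown achieved. Take each Sulf-2 shRNA slope minus the non-targeting slope. With natural logarithms and time in days, this is the difference in net growth rate per day, combining division and death, and a negative value indicates a cost of knockdown.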